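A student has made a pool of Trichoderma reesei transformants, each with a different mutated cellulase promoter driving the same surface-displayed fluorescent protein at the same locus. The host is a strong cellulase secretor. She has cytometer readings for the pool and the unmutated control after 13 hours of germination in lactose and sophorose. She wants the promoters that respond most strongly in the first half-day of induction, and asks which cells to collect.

Model reporter delivery roughly as min(S, C), where S is promoter-driven synthesis and C is downstream capacity. Early in induction, S is probably below C, so brightness follows S. Clones with greater C, through altered glycosylation, degradation or metabolism, would stand out only once S grew large. Finding them would call for days of induction, then protoplasting to fit the nozzle.

Here only the promoter varies, so the differences lie in S, and early S is exactly what she wants. She should sort the brightest size-matched germlings at 13 hours and retest them individually.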